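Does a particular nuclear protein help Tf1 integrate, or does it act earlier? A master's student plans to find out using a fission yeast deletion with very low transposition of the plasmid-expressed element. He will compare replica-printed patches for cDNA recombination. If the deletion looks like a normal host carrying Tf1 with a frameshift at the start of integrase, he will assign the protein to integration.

His reference lacks the whole integrase protein, and that affects recombination more than disabling its active site does.

**1. Why would similar patches be insufficient?**

For Tf1 expressed from plasmids in fission yeast, a frameshift costs about half of recombination, whereas stable but inactive integrase costs only about a third. Matching the frameshift can conceal an additional defect, and patches overlook even twofold changes.

**2. How should he establish the reference level?**

He needs wild-type, frameshift and active-site elements sharing one reporter, each in at least three independent isolates. Both mutants must transpose at background, and the inactive integrase must be normally abundant. He should induce them beside the deletion for four days in liquid and determine recombinants per viable cell. The active-site value is the reference if reproducibly higher. If the controls match, the frameshift serves.

**3. When can he make the assignment?**

A shortfall beyond replicate scatter leaves the step undecided and calls for measuring cDNA. He should assign the protein to integration only if the deletion reaches the reference and immunoblots show neither integrase nor the structural protein Gag down twofold or more.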